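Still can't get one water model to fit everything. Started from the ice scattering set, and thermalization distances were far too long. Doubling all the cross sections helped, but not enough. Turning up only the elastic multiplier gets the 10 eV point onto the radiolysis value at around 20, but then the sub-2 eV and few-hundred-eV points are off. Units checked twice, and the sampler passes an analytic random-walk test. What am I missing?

Most likely it's the ice elastic data. They can randomize direction too slowly for liquid water, especially below 20 eV, and no single multiplier fixes an energy-dependent shortfall.

Undo the scaling, keep the ice vibrational losses, and use liquid-derived elastic mean free paths with their matching angular distributions. Without angular data, use the liquid momentum-transfer cross section with isotropic deflection. Evidence for this swap is mixed, so check it in all three regimes, scoring each observable as it was defined.

Below 2.5 eV, use photoinjection distances. The radiolysis value is inferred from kinetics and averaged over the starting spectrum, so 10 eV is only a first check. Average likewise, and multiply a Gaussian width by √3 for the root mean square distance. At a few hundred eV, continuous-slowing-down ranges are only a rough guide and differ from attenuation lengths.

The next suspect is energy loss. Distances shrink only as roughly the inverse square root of the elastic multiplier, so a huge value can hide a missing inelastic channel. Check that electronic excitation, ionization and attachment are included. If distances stay long at 5 to 15 eV, compare runs with and without transient anion capture ending tracks locally. The Michaud and Sanche set covers only about 1.7 to 100 eV, so both troublesome ends also depend on extrapolation.

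If the gap survives, tally squared displacement and energy loss by energy band. If most travel occurs below 1 eV, examine the phonon losses and cutoff, comparing 25 and 100 meV, though classical tracks are doubtful that low. If it occurs higher up, use a liquid dielectric model for the electronic losses.

Should that still fail, stop transport near 7 eV and apply an empirical displacement calibrated to hydrated electron kinetics.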